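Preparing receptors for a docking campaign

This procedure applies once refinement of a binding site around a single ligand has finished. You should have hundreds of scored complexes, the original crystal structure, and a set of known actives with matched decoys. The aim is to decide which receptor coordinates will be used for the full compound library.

Test models with diverse contacts, because matching the crystal pose does not reliably predict screening performance.

1. Shortlist about 25 by docking and protein-quality scores. Avoid RMSD and required-contact filters, which can remove the best pocket.
2. Cluster their interaction fingerprints, starting at Jaccard distance 0.6, to identify distinct binding patterns.
3. Retain each cluster's highest scorer, including singletons and flips, since their emptied pockets may fit other actives.
4. Compare early enrichment with the crystal's, because even near-native refinement can hurt.
5. Recheck the winner on unused actives, since selection flatters its performance.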